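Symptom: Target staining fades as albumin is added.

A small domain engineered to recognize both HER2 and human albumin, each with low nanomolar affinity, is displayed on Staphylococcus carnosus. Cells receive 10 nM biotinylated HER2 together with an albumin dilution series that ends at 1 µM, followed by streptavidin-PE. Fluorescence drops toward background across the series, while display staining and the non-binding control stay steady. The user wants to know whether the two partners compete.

Likely cause: Albumin and HER2 compete for the domain, and the curve can be read at face value.

The baseline of this assay becomes doubtful when albumin reaches hundreds of micromolar, where it can lift the signal of target binders without affecting negatives. Such experiments need a second, unrelated target binder for comparison. This series stops at 1 µM, far below that range, so the existing controls are enough.

Action: Subtract the non-binding control, divide by display level, and express each point as a fraction of the albumin-free value. Compare the result with the model for mutually exclusive binding, scaled in the same way:

Occupancy = T/[T + Kt(1 + A/Ka)]

T and A are the free HER2 and albumin concentrations, and Kt and Ka are their dissociation constants. The signal should halve near A = Ka(1 + T/Kt). As usual, allow binding to reach equilibrium and keep both partners in excess over the displayed domain. If the decline follows the model, report that the data support mutually exclusive binding.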